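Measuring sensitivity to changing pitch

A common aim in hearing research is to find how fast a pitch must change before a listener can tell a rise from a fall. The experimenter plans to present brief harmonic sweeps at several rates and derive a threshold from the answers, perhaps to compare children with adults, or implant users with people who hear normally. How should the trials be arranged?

Overall height sways whether listeners call a shallow sweep "up" or "down", even when it varies randomly. Implant users also frequently label steep falls "up". Simple labelling therefore confounds sensitivity with bias.

To remove most of both effects, present a reference and two comparison sweeps, one reversed, all covering one frequency range, and ask which differs. Where naming is essential, match the ranges of rises and falls and take the threshold at d′ = 0.77, where the tasks roughly agree. For comparing sensitivity between groups, choose the odd-one-out arrangement.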